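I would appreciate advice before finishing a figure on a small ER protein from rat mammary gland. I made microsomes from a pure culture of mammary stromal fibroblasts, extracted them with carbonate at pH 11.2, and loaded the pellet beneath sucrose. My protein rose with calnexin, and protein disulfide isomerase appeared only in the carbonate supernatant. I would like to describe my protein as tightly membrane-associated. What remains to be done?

You can keep both your protocol and that description. I would switch to saponin in a micelle-dissociating buffer if these were organelles from milk-secreting epithelium, where carbonate leaves some casein and other luminal protein floating with the membranes. Fibroblasts produce no casein, so that difficulty does not arise, and your soluble marker came out cleanly.

Repeat the same extraction on independent cultures, then show the input, supernatant and every gradient fraction, probed for all three proteins. Stop short of claiming direct lipid binding, because another protein could provide the attachment.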